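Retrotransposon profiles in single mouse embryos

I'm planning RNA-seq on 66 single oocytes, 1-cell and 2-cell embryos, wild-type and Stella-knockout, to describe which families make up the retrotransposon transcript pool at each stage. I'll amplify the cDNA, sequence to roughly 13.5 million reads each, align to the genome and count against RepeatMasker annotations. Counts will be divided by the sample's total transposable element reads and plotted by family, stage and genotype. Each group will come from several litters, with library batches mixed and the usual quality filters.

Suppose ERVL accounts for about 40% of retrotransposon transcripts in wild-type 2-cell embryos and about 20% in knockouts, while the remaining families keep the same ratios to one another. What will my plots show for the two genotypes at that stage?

Because each sample is divided by its own transposable element total, the shares must add to 100%, and a fall in one family raises all the others. Here the effect is easy to size. The non-ERVL families together go from 60% to 80%, so each share is multiplied by 4/3. That would mislead if you read it as increased expression of those families, but your aim is to describe the composition of the pool, and for that this is the right denominator.

You might also wonder whether amplification bias and ambiguous mapping will distort the shares. They can move read percentages somewhat away from true transcript percentages, but family-level counting tolerates much of the ambiguity, and both genotypes go through the same process in mixed batches. Erasing a twofold difference would take a large genotype-specific bias, which nothing here suggests. Any DNA transposon reads in your denominator should be a minor addition.

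Your plots should show ERVL at about 40% in wild-type 2-cell embryos and about 20% in knockouts, with every other family's share about a third larger in the knockouts and their ratios to one another unchanged. A family at 15% would move to 20%, for example, and one at 30% to 40%. You can describe that as a pool depleted of ERVL, whose abundance relative to the rest falls to about 0.38 of the wild-type value. The plots make no claim about absolute transcript numbers per embryo.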